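When screening cell lines for glycoprotein-mediated entry with vesicular stomatitis virus (VSV) reporters, it is natural to treat VSV-G as a universal control, dropping lines it fails to infect as blocked after entry and dividing other signals by it. Yet a line that resists VSV-G can be infected efficiently by the same core bearing another glycoprotein. With replication-competent eGFP VSV at MOI 3, read at 24 hours, the human tumour lines SNB-75 and RXF-393 resist VSV-G but are efficiently infected through tibrovirus glycoproteins such as Bivens Arm virus G in RXF-393 and Beatrice Hill virus G in both. Bat Tb1 Lu and gorilla RPGor53 cells also resist VSV-G while admitting other envelopes.

Changing only the glycoprotein restores infection in SNB-75 and RXF-393, so both lines support the core and reporter, and the block is at VSV-G-mediated entry. The host feature responsible is unknown.

Filtering on VSV-G discards real positives, and testing every envelope on every line recovers them. Each of these lines also resists at least one tibrovirus glycoprotein, so trying only a few can miss those that work. Reporting the percentage of positive cells for each envelope, with VSV-G alongside, works for scoring. VSV-G does not mark the core's maximum signal, and Ekpoma virus 1 and 2 glycoproteins give broader infection of human tumour lines, though both are weak in SNB-75. Dividing by VSV-G inflates scores wherever that envelope performs poorly.

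Some lines do resist nearly everything. Bat PESU-B5L and MyDauLu/47.1 cells are not efficiently infected through VSV-G or tibrovirus glycoproteins, and a post-entry block remains possible there. A trace of signal from one envelope, as Sweetwater Branch virus G gives in PESU-B5L, does not exclude such a block, so report these lines as unresolved.

The pattern holds for replication-competent VSV bearing tibrovirus glycoproteins. It isn't established for single-cycle pseudotypes, non-rhabdovirus envelopes or lentiviral cores, but don't assume that VSV-G is universal there either. VSV-G does infect most lines, and a strong signal from it still shows that a line supports the core. Reporter signal does not show that a glycoprotein's parent virus replicates in that line.

To check a VSV-G-negative line, expose it and a susceptible reference line to VSV-G and all your other envelopes on the same core at MOI 3, with background wells. Read at 24 and 72 hours, since signal can be delayed, as it is in mosquito C6/36 cells. If another envelope gives strong signal while VSV-G works only on the reference, keep the line and score each envelope without dividing by VSV-G.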